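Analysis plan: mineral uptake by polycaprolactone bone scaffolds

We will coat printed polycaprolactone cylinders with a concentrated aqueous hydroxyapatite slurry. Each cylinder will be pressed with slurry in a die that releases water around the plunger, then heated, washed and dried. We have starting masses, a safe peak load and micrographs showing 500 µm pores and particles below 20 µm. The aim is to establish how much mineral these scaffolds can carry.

Plunger speed will be controlled and reported, because equal loads do not ensure equal filling. At 1–5 mm/min, slurry probably drains and stiffens before entering even wide pores, which would understate capacity. We will therefore press at 150 mm/min straight to the peak load. Uptake will be calculated as mass gained divided by final dry mass. Since the evidence for this speed is preliminary and concerns another material, we will also run 50, 100 and 200 mm/min with load and heating fixed, extend the range if needed, and report capacity where uptake levels off.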